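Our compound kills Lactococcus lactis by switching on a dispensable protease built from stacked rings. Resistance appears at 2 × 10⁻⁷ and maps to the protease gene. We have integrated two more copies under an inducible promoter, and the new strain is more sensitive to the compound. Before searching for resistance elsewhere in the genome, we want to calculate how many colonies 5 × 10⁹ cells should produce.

Start with what makes a colony: a cell survives when it has too few working complexes to kill it. If all three genes had to fail independently, each at frequency f, then N cells would give Nf³ colonies, effectively zero.

However, the genes feed one subunit pool. A missense subunit that enters a ring but prevents stacking also disables its normal partners. In an idealized model with random mixing, mutant share m, n subunits per ring, and one bad subunit spoiling a ring, the intact fraction is (1 − m)ⁿ. One mutation can therefore suffice. Because ordinary assembly defects can do this, such alleles need not be rare. Budget for Nf, here 1,000 colonies, until a pilot alongside the parent shows otherwise.

Next, m equals the mutated locus's output divided by total output during treatment. Estimate it from immunoblots of both strains, with and without inducer, each with and without compound. A drug-induced native locus can push m near one, giving high resistance, while weaker loci give intermediate resistance.

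The supporting evidence is narrow, so check by sequencing every copy in both classes.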